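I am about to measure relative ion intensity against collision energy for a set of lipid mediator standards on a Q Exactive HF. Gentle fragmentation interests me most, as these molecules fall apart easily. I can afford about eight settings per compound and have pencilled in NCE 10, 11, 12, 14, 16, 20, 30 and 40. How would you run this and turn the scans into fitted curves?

I would change the settings first, because five of yours may return the same spectrum. Although the HF accepts NCE 10, these curves frequently stay level until around 18, and fragile molecules are not necessarily exempt.

That figure rests on one instrument and compound family, so test it with repeated scans at 10, 18 and 20. When 10 and 18 are indistinguishable, put nothing between them. When they differ, low settings are worth having. When even 20 looks the same, keep climbing until something moves.

For a plateau ending near 18, run 10, 18, 20, 22, 24, 27, 32 and 40. The tight spacing now falls where the early changes become visible.

Extract peaks within 5 ppm and convert them to fractions of each scan's total. Set aside points below the edge and fit a shifted, scaled log-normal to each ion. Use bounded Levenberg-Marquardt least squares from a grid of starting values, keep the lowest Akaike information criterion, and examine residuals at both ends.

Quote fitted values only above the edge. If a fragment already outweighs its precursor on the plateau, call their crossover unresolved.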